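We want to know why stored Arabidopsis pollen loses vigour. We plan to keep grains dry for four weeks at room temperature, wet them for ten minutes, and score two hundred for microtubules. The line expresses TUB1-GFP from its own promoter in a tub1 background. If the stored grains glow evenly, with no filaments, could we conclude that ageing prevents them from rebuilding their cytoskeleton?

That inference treats the behaviour of a labelled component as the behaviour of the whole structure. Cells can build a polymer from their untagged subunits while most of the tagged ones remain loose. The resulting haze looks just like a failure to assemble anything.

Here the other β-tubulins could be forming normal arrays behind a wash of TUB1-GFP, and you would blame storage for something that fresh pollen also shows. Tagged tubulins can remain diffuse in healthy Arabidopsis grains, even under native promoters in their own mutants. Whether this reflects weak incorporation or abundant soluble protein is unsettled. Findings are not uniform across laboratories, so first examine fresh grains from your line, both live and after anti-β-tubulin staining. Filaments seen only by antibody would mean that your proposed result says nothing about ageing.

For live scoring, use the MAP4 microtubule-binding domain with an N-terminal mCherry, expressed from LAT52. It labels grains as well as tubes, whereas EB1 fusions are unlikely to help. Choose a homozygous line of moderate brightness, verify normal germination, growth and fertility, and exclude excess bundling by comparison with stained wild type. Require clear filaments in fresh hydrated grains before counting their absence in stored ones.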